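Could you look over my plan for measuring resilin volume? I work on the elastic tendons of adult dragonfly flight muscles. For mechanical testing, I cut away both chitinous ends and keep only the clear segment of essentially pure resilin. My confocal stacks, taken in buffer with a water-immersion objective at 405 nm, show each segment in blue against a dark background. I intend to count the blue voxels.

Go ahead and count them. Blue autofluorescence misleads when resilin sits against chitinous cuticle, as in adult froghopper and planthopper arches, because that cuticle also emits blue at 405 nm. There you would identify resilin with Acridine Orange (488 nm excitation, 520–580 nm emission) and reserve 410–465 nm autofluorescence for cuticle. You have cut the chitinous parts away, however, so a stain has nothing to separate. Threshold each segment against the buffer, leave out any central canal, and multiply the count by the voxel volume. Shift the threshold slightly to confirm that the answer is stable.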